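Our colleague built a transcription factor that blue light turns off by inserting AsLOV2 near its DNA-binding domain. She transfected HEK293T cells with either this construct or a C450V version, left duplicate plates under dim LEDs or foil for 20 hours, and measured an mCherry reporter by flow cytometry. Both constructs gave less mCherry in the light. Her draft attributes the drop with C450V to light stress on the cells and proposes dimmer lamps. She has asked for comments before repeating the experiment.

The draft assumes that C450V cannot respond to light, which is unsafe after an overnight exposure. Removing the cysteine prevents the flavin adduct, but the domain may still signal, possibly through photoreduction. A switch with a range above a hundredfold can keep roughly twentyfold, even under dim lamps. The lit mimic I532E/A536E can keep about as much, so adding it would not settle the matter.

The most useful change is to make Q513L (full-length phototropin numbering), which disrupts the glutamine relaying flavin changes to the Jα helix. She should run it beside the parent, C450V and the factor lacking AsLOV2, lit and dark, at her original intensity and duration. Using untransfected cells as background, she should calculate (dark − background)/(light − background).

If C450V responds while the insert-free factor does not, residual switching is likelier than light stress. She can accept Q513L if its ratio is near one and its output resembles the parent's in darkness, which excludes a dead protein. The evidence is narrow and other labs' findings are mixed, so this check is necessary.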